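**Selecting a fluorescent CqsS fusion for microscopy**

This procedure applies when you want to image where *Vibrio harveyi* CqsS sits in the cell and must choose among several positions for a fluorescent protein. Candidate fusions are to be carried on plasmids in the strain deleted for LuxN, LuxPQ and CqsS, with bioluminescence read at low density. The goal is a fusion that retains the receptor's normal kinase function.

The customary test accepts any fusion that represses light, but plasmid-expressed CqsS can repress fully even when its autophosphorylation in vitro is severely reduced. Point mutants do this, and fusions might too.

1. Discard fusions that stay bright, since they fail even this lenient test.
2. Purify the remainder and untagged CqsS, because darkness cannot rank them.
3. Incubate equal molar amounts with [γ-32P]ATP and compare bands on repeated gels to expose hidden weakness.
4. Mark faintly labeled fusions as impaired in vitro, and image one that matches untagged CqsS in both tests.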